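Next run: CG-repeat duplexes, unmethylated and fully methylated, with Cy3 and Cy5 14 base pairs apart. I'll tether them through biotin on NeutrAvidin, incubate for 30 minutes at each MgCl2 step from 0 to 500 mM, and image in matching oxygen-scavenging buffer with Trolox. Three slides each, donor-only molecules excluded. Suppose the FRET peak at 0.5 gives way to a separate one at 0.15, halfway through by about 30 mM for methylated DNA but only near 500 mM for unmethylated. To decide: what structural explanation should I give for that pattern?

Let's draw the two candidate helices. Alternating CG is the classic sequence for switching from right-handed B-DNA to left-handed Z-DNA. Fourteen base pairs span roughly 4.8 nm in B form and 5.3 nm in Z form, so we expect FRET to fall. Going from 0.5 to 0.15 would imply roughly a third more distance if nothing else changed, which is more than the extra rise provides. However, reversing the twist also moves and reorients the dyes around the helix, so the drop is plausible, though we shouldn't use it as an exact ruler.

Could magnesium simply be altering the dyes or the duplex nonspecifically? To explain our result, it would have to create a separate population and do so at more than tenfold lower concentration when the cytosines are methylated. General changes in refractive index, quantum yield or helix dimensions should shift the peak gradually and similarly in both constructs. They carry the same dyes, and the unmethylated duplex remains largely at 0.5 where the methylated one has switched, so this explanation is poor.

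Could the low peak be molecules with dead acceptors? We have excluded donor-only molecules, and bleaching has no reason to follow methylation this way. Strand separation is also unlikely, since magnesium and methylation both stabilise these duplexes.

We should describe this as a magnesium-driven B-to-Z transition promoted by cytosine methylation, with B-DNA at 0.5 and Z-DNA at 0.15. Magnesium screens the more closely spaced phosphates of Z-DNA, while the 5-methyl groups fill a hydrophobic recess on its surface and favour it relative to B-DNA. Methylated DNA therefore needs roughly 17-fold less magnesium to reach its midpoint. The exchange between two distinct peaks fits a cooperative, approximately two-state switch.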